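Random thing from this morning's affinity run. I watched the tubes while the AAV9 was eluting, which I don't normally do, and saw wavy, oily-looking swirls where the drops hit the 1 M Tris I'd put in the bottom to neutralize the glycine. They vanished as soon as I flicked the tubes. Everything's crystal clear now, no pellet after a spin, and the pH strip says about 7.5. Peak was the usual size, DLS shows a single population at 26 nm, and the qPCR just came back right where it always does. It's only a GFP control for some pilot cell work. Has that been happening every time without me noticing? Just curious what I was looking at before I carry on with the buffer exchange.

Yes, it has almost certainly happened every time, and it's harmless. You were seeing schlieren. The 1 M Tris is denser than the glycine eluate and has a higher refractive index, so light bends where the two meet, just as it does when syrup goes into water. Flicking evens out the concentration and the swirls disappear.

Precipitated vector would look hazy or flecked. With a clear solution, a single 26 nm population and your usual titer, you have a normal AAV9 prep.

The swirls do show that the Tris tends to sit at the bottom until mixed, so it's a good habit to flick each fraction as it comes off to neutralize it promptly. Carry on with the buffer exchange.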